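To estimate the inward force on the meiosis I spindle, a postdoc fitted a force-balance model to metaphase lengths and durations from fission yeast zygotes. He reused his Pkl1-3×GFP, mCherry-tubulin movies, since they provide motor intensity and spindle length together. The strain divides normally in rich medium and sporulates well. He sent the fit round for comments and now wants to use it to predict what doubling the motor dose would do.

Hold the prediction, because the fit probably describes a weakened motor. Despite normal mitosis and sporulation, this fusion shortens the meiosis I metaphase spindle, prolongs metaphase and causes anaphase protrusions in virtually all zygotes. Both fitted quantities are therefore suspect. Film tagged and untagged cells in meiosis I and in mitosis on rich and mating media, comparing each phase and scoring protrusions directly. Refit with untagged lengths and durations. Take motor intensity, relative to tubulin, only from a matching phase, probably the end of assembly, and treat it as approximate.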